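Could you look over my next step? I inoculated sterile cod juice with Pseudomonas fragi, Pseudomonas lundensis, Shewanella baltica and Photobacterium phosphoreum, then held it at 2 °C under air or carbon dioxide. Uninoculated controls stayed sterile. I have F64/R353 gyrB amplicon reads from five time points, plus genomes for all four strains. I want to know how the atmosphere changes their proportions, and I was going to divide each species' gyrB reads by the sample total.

Go ahead with that calculation. These primers need extra care when Firmicutes such as Carnobacterium or Brochothrix are present, because the paralogue parE then supplies many of the reads and must be counted with gyrB. Your four organisms are all Proteobacteria, which yield only gyrB with this pair, and the juice started sterile. You have nothing to pool.

First, extract gyrB from your four genomes and trim it to the amplified region. Confirm that the two Pseudomonas sequences are distinguishable, and choose an assignment cutoff that separates them.

Next, filter and denoise the reads, remove chimeras and assign the variants. Look into any abundant unmatched variant as a possible contaminant. For each sample, divide each species' gyrB count by all assigned gyrB reads, then compare atmospheres over time using independent cultures as replicates.

Finally, sequence a known mixture of the four DNAs to reveal unequal amplification. Treat the percentages as semiquantitative, and measure total load too if you want to say that a species grew or declined.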